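Does your control carry one change or two? Shortening a channel protein's tail by one residue weakens its binding to 14-3-3 proteins, but also impairs the phosphorylation on which that binding depends. Cell assays merge the two defects and exaggerate the loss of affinity.

Likewise, an aspartate mutation used to inactivate a yeast lipid pump also slashes its yield, perhaps because its subunits associate less well. Both alterations reach beyond their targets, since a protein's properties depend on shared parts.

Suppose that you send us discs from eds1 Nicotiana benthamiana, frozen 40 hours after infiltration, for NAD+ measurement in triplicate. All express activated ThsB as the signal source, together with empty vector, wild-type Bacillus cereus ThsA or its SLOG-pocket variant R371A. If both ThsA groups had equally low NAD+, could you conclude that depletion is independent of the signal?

That inference needs R371A to be more selective than the tail and pump mutations are. It too has a side effect, but an activating one, so confirming good expression will not catch it. In these leaves it consumes NAD+ without any ThsB, and can mimic a wild-type enzyme that really does need the signal.

Because the SLOG domain appears to be both sensor and restraint, we regard pocket mutants as possibly autoactive, and even lethal, until tested in your host. Please include each ThsA without a producer, balanced to a total OD600 of 0.8 with empty vector, and check protein levels. To settle signal dependence, send wild-type ThsA paired with catalytically dead ThsB.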